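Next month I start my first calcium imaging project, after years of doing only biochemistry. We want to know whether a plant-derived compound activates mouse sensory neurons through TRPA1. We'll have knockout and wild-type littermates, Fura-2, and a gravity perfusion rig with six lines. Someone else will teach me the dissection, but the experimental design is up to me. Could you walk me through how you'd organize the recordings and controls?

I'd give every coverslip the same sequence, using your six lines for buffer, vehicle, compound, AITC (100 µM, for TRPA1), capsaicin (1 µM) and KCl (50 mM). Record two minutes of baseline, then apply vehicle and compound for 60 seconds each and the others for 30, with three to five minute washes.

Collect 340/380 ratios every two seconds, match DMSO and flow across lines, and pilot concentrations on separate coverslips. Count only KCl-responsive cells, with a preset threshold such as 20% above baseline.

Compound responses should fall mainly in AITC-sensitive neurons and vanish in knockouts, with capsaicin responses intact. Your compound may desensitize TRPA1, so run some coverslips without it. Confirm with A-967079 (1 µM).

Use four or five mice per genotype, blinded and interleaved, with mouse as your n.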